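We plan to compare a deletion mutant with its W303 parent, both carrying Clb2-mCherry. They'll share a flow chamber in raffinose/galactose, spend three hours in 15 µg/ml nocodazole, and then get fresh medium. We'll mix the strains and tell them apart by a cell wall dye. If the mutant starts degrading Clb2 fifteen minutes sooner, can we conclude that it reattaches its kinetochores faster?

Unequal washing is the obvious objection, but strains mixed in one chamber get the same wash.

What troubles me is that you would infer the speed of a process from the moment a cell stops waiting for it. If the signal to wait fades as the process advances, waiting can end before the process does. A shorter wait may then mean either quicker work or a less secure hold.

In your cells the signal comes from unattached kinetochores, and Clb2 loss reports only that APC/C has become active. The last few kinetochores probably inhibit it too weakly to prevent random activation. A mutant that escapes more easily could therefore gain fifteen minutes with no change in attachment, and you would describe a checkpoint weakness as improved recovery.

So that conclusion wouldn't follow. Slippage remains common after nocodazole is gone. Even in the parent, expect roughly three in five cells that fully degrade Clb2 to begin while Mad2 is still localized.

Put Mad2-GFP into both strains and film both colours from G1. Set a localization threshold at 1.1 times the highest G1 index, and classify each cell at the start of its sustained Clb2 decline, with values above threshold indicating slippage. Check nearby thresholds too. Faster reattachment should show up as earlier Mad2 clearance ahead of degradation, whereas easier escape should give more cells starting with a focus.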